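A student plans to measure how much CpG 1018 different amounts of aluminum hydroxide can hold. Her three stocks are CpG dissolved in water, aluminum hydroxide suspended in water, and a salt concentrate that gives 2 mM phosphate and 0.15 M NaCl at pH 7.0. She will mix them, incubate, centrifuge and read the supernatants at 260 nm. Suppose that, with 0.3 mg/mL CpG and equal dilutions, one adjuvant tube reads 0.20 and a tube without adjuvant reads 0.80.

She should use ordinary supernatant depletion and count the missing CpG as adsorbed.

**1. When would that interpretation be unsafe?**

It would be unsafe if a stock, typically an antigen, brought in LDAO. At 0.05% w/v, this detergent removes CpG 1018 from the same saline in the absence of aluminum, although the tube looks clear. Not all labs obtain the same result, so she would then compare aluminum-free recovery with and without LDAO in her buffer, and use as little as the antigen allowed.

**2. Why is it safe here?**

None of her three stocks contains detergent or antigen. CpG stays dissolved in this buffer, so her tube without adjuvant is already a detergent-free reference and represents all the CpG added.

**3. How much is bound?**

The bound fraction is 1 − sample/reference, using blank-corrected readings. That gives 1 − 0.20/0.80 = 0.75, or 0.225 mg of CpG per mL of mixture. She should record 75% adsorbed and treat the rest of the series the same way.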